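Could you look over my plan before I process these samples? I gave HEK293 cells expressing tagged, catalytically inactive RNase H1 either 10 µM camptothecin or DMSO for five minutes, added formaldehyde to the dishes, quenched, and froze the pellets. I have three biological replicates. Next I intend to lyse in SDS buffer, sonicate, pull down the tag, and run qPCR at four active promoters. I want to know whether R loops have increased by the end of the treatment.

Go ahead as planned. The detail that settles it is that you added formaldehyde before lysis.

Camptothecin causes trouble when unfixed cells go straight into SDS for DNA-RNA immunoprecipitation. The detergent denatures trapped topoisomerase I, leaving nicks that probably let nearby hybrids unwind during extraction. Those experiments need about 15 drug-free minutes for resealing. Your RNase H1 was crosslinked at its binding sites inside the cell, so your signal does not depend on hybrids surviving extraction. A recovery period would only move the measurement away from the moment you care about.

1. Lyse and sonicate all pellets alike, and check that fragment sizes match.
2. Reserve an input aliquot, then immunoprecipitate the tag alongside an IgG control.
3. Wash, elute, reverse the crosslinks, and purify the DNA.
4. Measure percent input at the four promoters and an untranscribed region.
5. Divide the camptothecin value by the DMSO value within each replicate.

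A reproducible ratio above one, with signal well over background, supports an R loop increase at five minutes.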